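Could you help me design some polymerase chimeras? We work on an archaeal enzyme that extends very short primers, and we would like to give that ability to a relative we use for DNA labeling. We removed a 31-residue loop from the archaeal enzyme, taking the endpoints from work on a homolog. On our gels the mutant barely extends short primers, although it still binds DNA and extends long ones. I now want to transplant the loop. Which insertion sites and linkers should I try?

First establish which part of those 31 residues supplies the activity, because that decides what you should transplant. Borrowed endpoints can remove an ordered hinge residue that holds the primer. If that explains your defect, you could spend months grafting a dispensable loop, with flexible linkers displacing the one useful contact.

Your controls fit either explanation. Binding can survive poor primer positioning, and a long duplex may compensate for a contact that a short primer needs. Do one round of cloning in the donor first.

1. Locate both deletion endpoints on a DNA-bound structure of the donor or a homolog, and mark nearby DNA contacts. Lacking a structure, mark conserved edge residues, especially arginine and lysine.
2. Delete just the variable, disordered middle, sparing everything marked.
3. Restore only the suspect boundary residue to your existing deletion. If none stands out, make two shorter deletions, moving one endpoint inward in each.
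4. Replace each suspect with alanine in the intact donor.
5. Run these beside wild type and your original mutant on the short primer, spanning roughly a thousandfold in enzyme concentration. Compare the amounts needed for equal conversion.

An active interior deletion and add-back, together with an impaired point mutant, identify the hinge as the cause. In that case, shelve the graft and inspect the corresponding position in the recipient. If the contact is missing, a local substitution is worth testing. If it is already present, look elsewhere for the difference between the enzymes.

If the interior deletion is folded but still impaired, the body probably contributes and a graft is reasonable. Test its conserved residues in combination to learn what must be carried over, then place junctions where the two backbones superimpose, preserving the hinge geometry. Importance in the donor does not guarantee transfer, so titrate the chimeras against the unmodified recipient too.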